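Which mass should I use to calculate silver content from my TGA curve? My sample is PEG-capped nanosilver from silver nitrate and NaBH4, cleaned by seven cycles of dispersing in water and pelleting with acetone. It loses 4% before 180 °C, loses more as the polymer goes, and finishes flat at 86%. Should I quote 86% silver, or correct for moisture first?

Neither figure is safe yet, because the final mass may include sodium borate formed from your NaBH4. Water dissolves it and acetone can pellet it again, even on the seventh cycle. It does not burn off, so 86% is the maximum for the powder as weighed. Your early loss might be the salt's hydrate water, though ordinary moisture could look similar.

The number to quote comes from digesting weighed powder in nitric acid and measuring silver by ICP-OES or atomic absorption. If that agrees with 86%, your residue is probably all metal. If it is lower, test for boron and sodium.

For an interim estimate, scan from 5 to 90° 2θ on a copper-source diffractometer and check below 38° for borate. If you find tincalconite, obtain Rietveld weight fractions S for silver and T for the salt, then calculate 0.86 × S / (S + 0.69T). The 0.69 allows for the salt's lost water. Diffraction overlooks amorphous borate and can undercount strongly absorbing silver, so trust the digestion if the two disagree.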